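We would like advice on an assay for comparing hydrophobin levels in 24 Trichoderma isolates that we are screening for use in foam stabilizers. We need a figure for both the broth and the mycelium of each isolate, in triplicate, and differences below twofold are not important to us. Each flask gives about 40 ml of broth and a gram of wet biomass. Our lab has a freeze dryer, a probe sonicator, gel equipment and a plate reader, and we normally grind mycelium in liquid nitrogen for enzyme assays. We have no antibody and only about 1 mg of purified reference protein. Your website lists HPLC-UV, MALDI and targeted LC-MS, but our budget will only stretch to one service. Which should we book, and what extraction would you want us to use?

Book HPLC-UV, and extract with 60% ethanol. The main Trichoderma hydrophobins are class II, which generally dissolve in aqueous alcohol, and UV detection comfortably resolves twofold differences at a sensible cost for 144 samples. MALDI is poorly quantitative, while targeted LC-MS could miss variants whose sequences differ between isolates.

1. Harvest cultures at the same growth stage and filter. Let any foam collapse back into the broth first, because hydrophobins concentrate in it. Record the broth volume.
2. Rinse the mycelium briefly with water, freeze-dry, weigh and grind it, keeping some unground for the pilot below. Skip the probe sonicator, which encourages foaming.
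3. Rotate 50 mg of powder in 1 ml of 60% ethanol for an hour at room temperature. Spin at 15,000 g for ten minutes, repeat the extraction and pool.
4. Freeze-dry 10 ml of broth, extract the residue in the same way, and freeze the spare broth.
5. Send the clarified extracts in tightly capped polypropylene tubes, with a medium blank and about 300 µg of reference protein.

Request a wide-pore C4 column, an acetonitrile gradient with 0.1% TFA, and detection at 214 nm. Report reference equivalents per liter of broth and per gram of dry mycelium.

Before committing everything, try three contrasting isolates, including a spiked sample to check recovery. Re-extract their spent pellets with 1% SDS in 100 mM Tris at pH 9, and compare both extracts beside your reference on a Tricine gel, looking around 7 to 10 kDa. If much remains in the pellets, use the SDS buffer for all the mycelium and precipitate the detergent with KCl, flagging this when you submit.

Extract 50 mg of each pilot isolate unground too. Breaking cells can lower the recovery of amphipathic surface peptides, possibly because they stick to released proteins or lipids and spin out. This may not apply to hydrophobins in ethanol, but skip the grinding if unground mycelium yields as much or more.

Retention time alone cannot prove identity, and Trichoderma also makes alcohol-soluble peptaibols, so ask for the main pilot peaks to be collected for your gel. Finally, run a simple shake test on your best broths, since the highest producer may not give the most stable foam.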